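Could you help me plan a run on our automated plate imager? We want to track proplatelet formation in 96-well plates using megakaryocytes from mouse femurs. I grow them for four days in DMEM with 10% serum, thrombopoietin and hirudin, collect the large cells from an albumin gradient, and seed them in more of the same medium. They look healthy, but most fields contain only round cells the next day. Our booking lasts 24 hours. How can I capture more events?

Seed the cells in warm, serum-free DMEM straight after the gradient, following a gentle serum-free wash. Leave your four days of growth unchanged, because the cells need repeated endomitotic cycles to become polyploid. Proplatelets, however, emerge almost entirely in G1. Removing serum seems to hold mature cells there, so reseeding in growth medium probably costs you events.

You can omit hirudin from the plate. Marrow cells usually need it in serum, but respond to starvation without it. Give all compared wells the same thrombopoietin concentration.

Acquire images hourly and calculate 100 × megakaryocytes with proplatelets / total megakaryocytes. Have the software export raw counts too, and assess viability, since disappearing round cells would mimic an improvement. Stain some wells to verify that the beaded extensions are rich in tubulin.

This advice rests on one laboratory's work, and results elsewhere are mixed. Check it by seeding at least three independent preparations in both media. If you later measure tip morphology, retain wells with serum, because starved cells make more and smaller tips.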